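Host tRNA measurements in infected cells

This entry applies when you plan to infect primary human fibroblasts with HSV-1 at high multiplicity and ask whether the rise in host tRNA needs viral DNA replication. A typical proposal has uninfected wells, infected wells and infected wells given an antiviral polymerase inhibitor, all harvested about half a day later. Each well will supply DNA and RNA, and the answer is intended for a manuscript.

1. Always include an ICP4-deficient virus beside the mock, wild-type and polymerase-blocked wells. It lacks a transcriptional regulator and does not replicate, yet it induces nuclear-encoded tRNA to about the wild-type level. Acyclovir, phosphonoacetic acid and polymerase deletion each eliminate induction, so used alone they point to a requirement that does not exist.

2. Run viral genome qPCR on every condition. A block only counts if copy number has not risen above input.

3. Quantify precursor and mature tRNA separately. Precursors increase far more, and pooling the two can hide the response.

4. Measure total viral RNA everywhere, including inhibitor wells. Mix ERCC spike-ins with 500 ng of total RNA, then deplete ribosomal RNA and sequence. Multiply the ratio of viral mapped reads to spike-in reads by one million. The spike-ins give all samples a common reference.

5. Set those values beside the tRNA results. Polymerase blocks reduce template number and leave late promoters off. Expect a polymerase-null virus to fall about twentyfold below wild type, with the ICP4 mutant a few times above the null. Is that scarcity why the blocked infections fail to induce? Our best guess is yes.

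6. Treat a negative ICP4 result as inconclusive. The mutant overproduces only immediate-early transcripts, is deficient in early and late proteins, and has less viral RNA overall than wild type.

7. If no blocked infection induces, run a range of input doses to learn whether reaching the viral RNA level of an inducing infection recovers the response. Add a later harvest too, particularly if you change cells or dose, because a slow response can be mistaken for none.

8. Word the manuscript to fit the controls. With only a loss under polymerase blocks, write "sensitive to polymerase blockade." With induction under any verified block, allow that replication may contribute normally, and write "does not strictly require genome replication."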